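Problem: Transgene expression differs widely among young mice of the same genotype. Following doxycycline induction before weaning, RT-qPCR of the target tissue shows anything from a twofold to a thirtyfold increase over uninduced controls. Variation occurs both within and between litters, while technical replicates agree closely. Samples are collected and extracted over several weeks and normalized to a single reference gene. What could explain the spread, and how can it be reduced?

The likeliest cause is uneven doxycycline exposure, particularly if it is delivered through the dam. Close technical replicates show only that the qPCR step is precise, so sample preparation could also contribute. I would consider these causes in order:

1. Pups receive different doses. Milk may carry too little drug for full induction, intake varies with litter size and pup size, and older pups start eating the diet themselves. Standardize litters to six to eight pups, fix the induction age and the interval to collection, and dose the pups themselves by body weight if possible. For induction from birth, try one intraperitoneal injection of 100 mg/kg at P0, then keep the dam on doxycycline chow. Replace any medicated water every two to three days and protect it from light.
2. The baseline or reference gene is unstable. Uninduced expression is often near the detection limit, which makes fold changes erratic, and reference genes can shift with age. Compare delta Ct values among induced animals, and normalize to the geometric mean of two or three validated references.
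3. Samples differ in handling or composition. Dissect the same region, freeze immediately, and extract and reverse transcribe in balanced batches. Use DNase and no-RT controls, since transgene DNA often amplifies just like its cDNA.
4. The animals differ in transgene dosage or silencing. Routine genotyping often misses zygosity, and tetO transgenes can be expressed mosaically. Measure copy number for both rtTA and the responder, and breed hemizygous pups using the same parental arrangement.

The quickest test uses the RNA you already have. Take about four high and four low samples, check their integrity, remake the cDNA together, and run the transgene, rtTA and three references on one plate. Also plot the existing results against litter, weight, sex and extraction date.

If the spread shrinks, the problem was measurement. If expression tracks rtTA, look at driver dosage or tissue composition. If neither applies, dose one cohort directly by weight alongside your current regimen, since maternal dosing may suffice for some drivers and tissues. Tighter results with direct dosing would implicate delivery. Persistent variation calls for staining sections for mosaicism and, if it is confirmed, selecting better breeders or another founder line. In the final experiment, use several litters and account for litter in the analysis.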